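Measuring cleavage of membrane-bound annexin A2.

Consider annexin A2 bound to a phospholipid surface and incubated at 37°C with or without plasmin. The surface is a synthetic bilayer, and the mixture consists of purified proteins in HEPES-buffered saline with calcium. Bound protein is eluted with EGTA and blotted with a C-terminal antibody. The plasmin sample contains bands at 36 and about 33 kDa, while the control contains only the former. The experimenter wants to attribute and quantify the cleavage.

Assign the fragment to plasmin and quantify it in the ordinary way. Within the blot's linear range, divide the 33 kDa signal by the sum of both bands, and confirm that α2-antiplasmin prevents its appearance.

This reading can mislead in serum-containing endothelial cultures, where a chymotrypsin-like activity yields a fragment of almost the same size and protection takes chymostatin as well as α2-antiplasmin. Here, purified proteins in buffer leave no serum or cells to supply that activity, and the control stays intact. There is no reason to add chymostatin.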